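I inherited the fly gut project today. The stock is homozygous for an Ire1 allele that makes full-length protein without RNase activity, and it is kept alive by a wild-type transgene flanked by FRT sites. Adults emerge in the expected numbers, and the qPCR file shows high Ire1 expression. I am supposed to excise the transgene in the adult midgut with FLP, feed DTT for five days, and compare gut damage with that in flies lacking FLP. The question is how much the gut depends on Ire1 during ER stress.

My first decision is what counts as normal. Emergence tells me that the transgene supports development, but DTT may demand much more Ire1 activity. The inactive protein is still present and can pair with the working one, and lots of transcript need not mean lots of protein. The flies without FLP could therefore be partial loss-of-function mutants. If they also fail on DTT, excision will seem to matter little, and I will undervalue Ire1.

So the cross comes first. I need heterozygous and homozygous transgene carriers, each with and without FLP. Heterozygous siblings without FLP will be my reference because they keep a native wild-type allele. Rescued homozygotes get their own column in the analysis.

Next I will blot midguts for total Ire1, dividing the level in rescued homozygotes by that in flies without the transgene to get R. The working share is about (R − 1)/R. If R were 1.5, that would be a third, against a nominal half in an ordinary heterozygote. The calculation assumes that mutant protein stays constant, and I know of no share that guarantees protection. I will therefore also compare Xbp1 splicing and target gene induction under stress.

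Then I will pilot the intended DTT concentration in all four genotypes, checking gut leakage, cell death, and survival frequently. The pilot must last all five days, because a partial rescue could look fine early and merely postpone the damage.

I will set dissection ahead of the first decline in the weakest group. If we really need day five and that group cannot reach it, I will pilot less DTT.

Finally, I will admit rescued homozygotes as controls only if their signaling, damage, and survival match the heterozygotes'. The evidence for this kind of failure is narrow and comes from mice, so the pilot has to settle it for this stock.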